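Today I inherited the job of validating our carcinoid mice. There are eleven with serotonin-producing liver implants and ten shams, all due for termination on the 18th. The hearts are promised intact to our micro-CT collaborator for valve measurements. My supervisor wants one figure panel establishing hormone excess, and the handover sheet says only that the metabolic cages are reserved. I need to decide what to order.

My reflex is to order urinary 5-HIAA, as a clinic would, but in these mice it can sit close to sham values while the right valves grow. A flat panel would tell me little about whether the model worked.

Tail blood could miss the excess too, since it has already passed through the lungs. Drawing from the right ventricle might spoil the scans.

That leaves serotonin itself in urine, which I will make primary. I will start individual 24-hour collections on the 17th and freeze them straight away. After thawing, they need ten minutes at 2,000 × g and 4°C, then acid to pH 2–3. I will request unconjugated serotonin by electrochemical HPLC, plus creatinine. Since I expect only traces, I must try sham urine first to establish the quantification limit.

The panel will show ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] by group. Support for this is thin, and not every lab sees the same pattern, so I will keep 5-HIAA as a secondary assay and see which follows our right valve volumes.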